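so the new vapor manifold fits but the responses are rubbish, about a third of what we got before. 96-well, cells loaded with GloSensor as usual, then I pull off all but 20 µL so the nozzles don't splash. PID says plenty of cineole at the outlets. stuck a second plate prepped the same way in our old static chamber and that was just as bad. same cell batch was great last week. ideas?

My best bet is the drain to 20 µL, so go back to 50 µL in every well. Both plates were drained, and the static chamber result and PID reading largely clear the manifold. Although a thin layer shortens the odorant's path, it can weaken the response enough to explain your whole loss. The reason isn't settled, but that little liquid barely covers the well centers, so cells may dry, cool or be damaged during aspiration.

Try one plate in the static chamber, with undrained wells alongside wells drained to 50 and 20 µL. Read baselines, expose to fresh cineole, then add forskolin to 10 µM final. Compare rises in counts, since dim wells can inflate fold changes. In order of likelihood:

1. If only the 20 µL wells are weak, it's the volume. If both drained sets are weak, suspect aspiration too. Look for bare or rounded patches of cells. Load in your final volume, 50 µL or more, so nothing needs removing.
2. If forskolin is weak everywhere, suspect loading or sensor expression. Use fresh substrate for two hours at room temperature, then retransfect if that fails.
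3. If forskolin is fine but cineole is weak everywhere, dose cineole directly into spare wells. A poor response points to receptor expression, which can vary between transfections of the same cells.
4. If everything recovers, suspect the previous cineole dilution or a one-off bad prep.

To stop splashing at the higher volume, lower the flow or raise the nozzles, and humidify the air. You can set this up using a plate of dyed water. If you must use 20 µL, drain from the wall immediately before exposure, though you may still lose signal.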